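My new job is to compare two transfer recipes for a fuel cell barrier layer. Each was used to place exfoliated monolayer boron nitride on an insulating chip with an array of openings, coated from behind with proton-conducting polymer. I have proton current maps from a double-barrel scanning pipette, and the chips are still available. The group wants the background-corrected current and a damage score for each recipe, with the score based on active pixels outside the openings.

That score assumes that current over solid support means damage. Yet a monolayer passes protons, and a wrinkle leaves a cavity under it. If the cavity reaches an opening, protons can follow it to the polymer. I could end up penalising an intact transfer for being wrinkled, and subtracting real signal as background too.

1. I will confirm the local layer count, since thicker patches conduct less and four layers should give nothing detectable.
2. I will record atomic force microscopy height and adhesion maps of the coated chips, because coating creates wrinkles. I am looking for ridges a few nanometres high and tens of nanometres wide. The images must include neighbouring openings, since the one feeding a ridge may be outside the current map.
3. I will take each blank from flat supported crystal away from ridges and rims, expecting roughly 10 fA.
4. I will average only settled current, such as the last 100 ms of a 500 ms dwell, and use the current between the barrels to check that bright and dark pixels wet alike.
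5. I will overlay current on height and follow each active line along its ridge. This step decides the score. A line whose ridge reaches an opening counts as probable channel transport, even though it looks as wide as the meniscus. Activity with no connection gets investigated for leakage or damage.
6. I will histogram log current separately for flat support, supported wrinkles, and the wrinkled, rim and featureless areas over openings, then compare recipes class by class.

As controls, bare polymer should give far more current and thick boron nitride none.

Evidence for these channels is sparse. Water probably fills them, but that is inferred, and their reach and typical current are unknown. I cannot use a distance cutoff, so I will trace each one.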